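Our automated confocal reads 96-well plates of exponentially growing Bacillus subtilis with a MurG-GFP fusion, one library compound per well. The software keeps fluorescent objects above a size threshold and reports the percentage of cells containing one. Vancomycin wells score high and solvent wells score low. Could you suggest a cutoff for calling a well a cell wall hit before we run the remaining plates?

No cutoff on that score will work, because your size filter discards the distinguishing signal. Depolarizers can cluster fluid membrane domains, giving large MurG foci just as vancomycin does. Measure small foci and cytosolic intensity separately. Add nisin wells, and valinomycin wells with 300 mM KCl and matched controls. Expect small foci to persist with valinomycin and vanish with vancomycin, while nisin also brightens the cytosol. Each pattern rests on one drug, so check that your optics reproduce them. Confirm hits by arrest of unclustered, membrane-bound GFP-MreB, and test depolarization with DiSC3(5) and GFP-MinD.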